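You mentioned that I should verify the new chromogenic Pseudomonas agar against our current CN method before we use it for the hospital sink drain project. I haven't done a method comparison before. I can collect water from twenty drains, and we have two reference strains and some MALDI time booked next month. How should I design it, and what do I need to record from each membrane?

Run a paired comparison, with each sample on both agars and MALDI deciding identity.

First check the plates with your reference strains, ideally one P. aeruginosa and one non-target. Filter about 50 CFU of the target in triplicate, looking for at least 50% recovery against non-selective agar.

Pilot a few drains to find suitable dilutions, then sample all twenty into thiosulfate bottles shortly before your MALDI slot. Filter paired portions, typically equivalent to 10, 1, 0.1 and 0.01 mL, aiming for 20 to 80 colonies. Incubate CN at 36 °C for 44 hours and the chromogenic agar as instructed.

For each membrane, record:

- Drain, date, volume, dilution, agar and membrane lots, incubation conditions and reader.
- Presumptive counts by colour on days one and two, plus fluorescence on CN.
- Background growth and readability, with a photograph.
- Numbers picked and confirmed, with identities and MALDI scores.

From one countable membrane per agar per drain, subculture five typical colonies and two atypical ones onto non-selective agar, the latter to catch false negatives. That is up to 280 isolates, so check your booking.

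If yours is RAPID'P. aeruginosa agar, include brown-tinged colonies as typical, since P. aeruginosa often looks that way. Also restreak its picks directly onto that agar at 41.5 °C and record next-day growth and colour. P. aeruginosa nearly always regrows while many lookalikes fail, giving you a cheap confirmation step if MALDI agrees for your drains.

Compare confirmed counts using the mean paired log difference and its 95% confidence interval, agreeing an acceptable shortfall beforehand. Twenty pairs will reveal a large bias, but formal equivalence under ISO 17994 usually needs more. If few drains are positive, resample those or spike negative drain water.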